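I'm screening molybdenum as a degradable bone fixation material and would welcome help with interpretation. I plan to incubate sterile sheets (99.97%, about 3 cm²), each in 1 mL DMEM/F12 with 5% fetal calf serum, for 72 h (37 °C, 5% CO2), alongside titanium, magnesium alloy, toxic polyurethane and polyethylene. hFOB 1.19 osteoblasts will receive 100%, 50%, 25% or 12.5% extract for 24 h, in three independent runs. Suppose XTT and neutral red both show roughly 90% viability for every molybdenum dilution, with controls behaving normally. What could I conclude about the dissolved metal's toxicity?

Your conclusion depends on how much metal reaches the cells. Assuming corrosion of roughly 10 µm per year, 3 cm² would release about 0.25 mg in 72 h, giving 2–3 mM molybdate. That consumes about 4 µmol of oxygen, while 1 mL holds only 0.2 µmol. Diffusion in a vented well can supply several micromoles over that time, so oxygen may slow dissolution somewhat, but an extract of around a millimolar remains plausible.

Corrosion also releases about two protons per molybdate, so acidity could harm cells independently of the metal. However, roughly 5 mM acid against 14–29 mM bicarbonate, with CO2 free to escape, lowers the pH by only about 0.1–0.2 units. Acid injury would also show most strongly in undiluted extract, and your result has no such trend.

The flat response is what you would expect if all four doses lie below the toxic range. A 10% deficit that survives eightfold dilution more likely reflects baseline variation than toxicity, and agreement between two chemically different assays makes masking by dye interference unlikely.

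You could conclude that molybdenum's dissolution products cause no appreciable acute cytotoxicity in hFOB 1.19 cells over 24 h at the concentrations extracted, with viability comfortably above the usual 70% threshold. Measure molybdenum in the undiluted extract by ICP-OES or ICP-MS so that you can attach a concentration to that statement. The result would not establish where toxicity begins or how cells tolerate months of exposure.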